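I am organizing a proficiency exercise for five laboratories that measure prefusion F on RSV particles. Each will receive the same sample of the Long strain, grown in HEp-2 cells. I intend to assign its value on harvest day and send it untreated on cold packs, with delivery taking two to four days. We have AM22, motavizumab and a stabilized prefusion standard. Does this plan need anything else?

Yes, the sample needs stabilizing, or you may end up grading delivery times. F refolds irreversibly even in the cold. Vero-grown A2 can lose nearly all its prefusion signal in three days. Evidence beyond that system is thin, so test yours with a mock shipment.

Use a sandwich ELISA whose capture antibody blocks neither detector. At a linear-range absorbance for each detector, multiply the matching standard concentration by the matching sample dilution factor. Your value is the AM22 concentration divided by the motavizumab concentration.

Time the harvest by this ratio, beginning around 60 hours. Scrape and clarify cold, avoid sonication and fix straight away, since lost conformation cannot be recovered. Screen formaldehyde concentrations around 0.05% for 12–24 hours at room temperature, including untreated virus. Expect decay at about 0.01% or less and lost binding at about 0.27% or more. Choose the middle of the window that keeps both ratio and total F high.

Dialyze into 550 mM sodium chloride, freeze at −80 °C and confirm inactivation independently. Assign the value from thawed aliquots, and ship on dry ice.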